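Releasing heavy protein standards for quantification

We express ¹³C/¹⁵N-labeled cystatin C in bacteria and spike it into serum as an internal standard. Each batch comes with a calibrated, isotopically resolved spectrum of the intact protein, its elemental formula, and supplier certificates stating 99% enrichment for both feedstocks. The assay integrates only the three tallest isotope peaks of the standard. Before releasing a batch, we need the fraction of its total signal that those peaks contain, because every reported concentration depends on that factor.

1. Simulate with a direct centroid calculator such as emass. The fraction depends on both enrichments, and fitting them requires 1 ppm accuracy. Near full labeling, MATLAB's isotopicdist with only its abundances edited can misplace protein peaks by 15 ppm or more. Evidence for that size is thin, so never apply a fixed correction.

2. Test the simulator so that its errors are not blamed on the instrument. At 100% labeling, it must reproduce, well within 1 ppm, the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen.

3. Search both enrichments, refining to 0.1 percentage point. Scale both patterns to a maximum of 100, match within 1 ppm, and assign zero observed intensity to unmatched simulated peaks. Looser matching lets carbon and nitrogen compensate for each other.

4. Minimize RMSE = √mean[(simulated − observed)²]. Require a compact interior minimum below about 10, since a valley leaves the enrichments undetermined.

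5. Divide the three peaks' summed abundance by the fitted pattern's total. Report a range if an excess low-mass tail appears, because the model assumes uniform labeling.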